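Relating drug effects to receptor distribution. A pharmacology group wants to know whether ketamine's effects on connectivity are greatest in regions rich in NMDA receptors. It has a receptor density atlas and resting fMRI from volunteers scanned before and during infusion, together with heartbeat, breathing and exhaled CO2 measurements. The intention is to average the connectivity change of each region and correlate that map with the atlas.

Connectivity data arise from correlating regional BOLD fluctuations, which reflect circulation, breathing and movement as well as neural activity. When a drug adds artefacts that several regions share, those regions appear more connected. Even accurate physiological recordings capture only part of this noise.

Under ketamine, the consequence can be a reversal. Tissue or physiological regression tends to give increases, whereas removing noise by spatial independent component analysis (ICA) can give predominantly decreases. The affected connections may differ too, so the receptor correlation inherits the choice. Establish the change map as follows.

1. Measure how the drug altered physiology and movement.
2. Apply spatial ICA to every run. Classify components with a tool such as FIX, reviewing maps, time courses and spectra in both states.
3. Fit one primary regression containing the noise time courses, 24 motion terms, cardiac and respiratory phase, heart rate, respiratory volume and end-tidal CO2. The recordings remain necessary because ICA misses global noise. High-pass data and regressors identically at 0.01 Hz.
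4. Retaining motion terms, repeat with ICA alone, physiology alone, and white matter and cerebrospinal fluid alone.
5. Randomise the Fourier phases of each ICA and physiological regressor until its absolute correlation with the original is below 0.1. Add these surrogates to the tissue model. They consume degrees of freedom without targeting noise, so reproducing the ICA result suggests nonspecific signal loss, while continued increases argue against it.
6. In each pipeline, test atanh(r_drug) − atanh(r_baseline) across participants with false discovery rate correction. Tabulate increases, decreases and overlap. Cross-check with network dual regression, which tends to be steadier.
7. Compare each pipeline's map with the atlas, allowing for spatial autocorrelation. Call the association robust only if pipelines agree.

When drug-related noise is substantial or unknown, favour the ICA-based result and present the others beside it. This is a judgement on limited evidence, because ICA can remove neural signal, and lighter cleaning may suit drugs with small physiological effects. Describe the outcome as BOLD connectivity change under the stated clean-up.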